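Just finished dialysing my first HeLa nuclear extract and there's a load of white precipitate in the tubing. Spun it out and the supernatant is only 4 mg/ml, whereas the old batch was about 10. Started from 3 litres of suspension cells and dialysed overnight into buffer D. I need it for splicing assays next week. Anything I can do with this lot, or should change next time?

This lot may well still splice. Some precipitate is normal, and spinning it out was right. Overnight dialysis probably increased the loss, though dilute or incomplete extraction could also explain 4 mg/ml. If you kept a pre-dialysis sample, compare total protein before and after to tell which.

Snap-freeze aliquots and test one this week:

- Try 30, 45 and 60% extract with a reliable substrate for up to two hours at 30°C, alongside the old batch if any remains. Keep final KCl near 60 mM and MgCl2 near 3 mM.
- If splicing is weak, concentrate a portion twofold in a cold 10 kDa spin filter and retest.
- If it is dead, borrow or buy extract for next week, since concentrating won't replace precipitated factors.

For the next prep:

- Dialyse for two changes of two hours at 4°C, each against at least 50 volumes. Check that buffer D has 100 mM KCl and 20% glycerol, since low salt worsens precipitation, and add DTT fresh.
- Use only about 3 ml of buffer C per billion cells, mixing gently for 30 minutes, to keep the extract concentrated.
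- Harvest in log phase and check for about 90% lysis with trypan blue after douncing.

Note the packed nuclear volume too, as it makes batches much easier to compare.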